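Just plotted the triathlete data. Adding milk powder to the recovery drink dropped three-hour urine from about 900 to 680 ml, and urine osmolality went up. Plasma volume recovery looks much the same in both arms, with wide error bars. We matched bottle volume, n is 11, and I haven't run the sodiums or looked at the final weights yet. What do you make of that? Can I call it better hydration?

Not yet. I'd call it lower urine output until you know about stool losses. After hard exercise, extra milk carbohydrate can go unabsorbed and hold water in the bowel, even without known lactose intolerance. An extra 250 to 300 g of stool per person would erase your 220 ml. That may not have happened, so ask everyone about bowel movements in both arms, including later diarrhoea. Without stool weights, retention is an upper bound.

The higher osmolality fits water conservation, although urea from the milk protein will contribute. Check the paired difference and its 95% confidence interval, assuming all 11 did both arms.

Plasma volume can't settle this. Spread across body water, 220 ml would add only about 20 ml to plasma, well within measurement noise. Some could also still be in the gut, since milk slows gastric emptying.

Look at the weights next. Calculate net fluid balance from pre-exercise mass and check that starting deficits were similar. You'd expect the milk arm to finish about 0.2 kg heavier, though weighing can't distinguish absorbed from unabsorbed fluid. Also check water content, because powder displaces water in a matched bottle: 100 g takes up roughly 70 ml.

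Then run sodium on the drinks and urine, since milk powder adds sodium and potassium as well as protein and lactose. Plot urine by hour if you can, as a gap that is closing by hour three suggests a delayed diuresis.

If the difference holds up and stool losses were negligible, write "improved fluid retention and net fluid balance over three hours". Next time, match water and sodium and collect urine and stool for five or six hours.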